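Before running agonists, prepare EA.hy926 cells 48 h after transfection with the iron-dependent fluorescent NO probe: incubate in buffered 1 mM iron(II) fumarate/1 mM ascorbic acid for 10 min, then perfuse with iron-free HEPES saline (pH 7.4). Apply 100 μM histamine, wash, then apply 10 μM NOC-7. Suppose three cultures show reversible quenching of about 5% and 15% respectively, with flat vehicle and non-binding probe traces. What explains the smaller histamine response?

NO quenches the probe by binding its iron(II), so deeper quenching means more NO. Could iron and ascorbate have injured the cells enough to blunt their response? The mixture can generate oxidants, but exposure lasts only 10 minutes and ends before recording. Dying or leaking cells would tend to drift and recover poorly, whereas all three cultures respond reversibly and the control traces stay flat, so injury is an unlikely explanation. Histamine acts through H1 receptors and calcium to activate the cells' limited supply of endothelial NO synthase, while NOC-7 spontaneously releases up to two NO per molecule. The histamine response is smaller because the cells make less NO than 10 μM NOC-7 delivers.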